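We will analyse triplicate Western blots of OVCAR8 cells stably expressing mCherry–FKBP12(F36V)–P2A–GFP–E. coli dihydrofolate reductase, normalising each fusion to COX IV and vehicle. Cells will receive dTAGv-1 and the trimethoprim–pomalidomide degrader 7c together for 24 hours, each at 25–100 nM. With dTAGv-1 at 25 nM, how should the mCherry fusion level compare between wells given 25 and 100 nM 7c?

I start with what differs between these wells. Both have 25 nM dTAGv-1, so any change in mCherry must come from the extra 7c or from the normalisation. Could 7c lower the other fusion? Its trimethoprim end binds bacterial DHFR and has no expected affinity for FKBP12(F36V), and P2A releases the two as separate proteins. Incomplete skipping leaves a minority carrying both tags, which either degrader could remove, but that runs at roughly 85 kDa, well clear of the roughly 40 kDa mCherry fusion.

Could the degraders compete instead? dTAGv-1 recruits VHL, whereas 7c recruits cereblon, so they are not sharing a ligase receptor. They do share the proteasome, but one additional reporter is very unlikely to saturate it.

Then I ask whether the normalisation really cancels. The vehicle value is the same divisor for both conditions, so it drops out. COX IV would mislead only if the extra 75 nM 7c changed its abundance relative to other cell protein. That would take appreciable mitochondrial disturbance or toxicity, which is unlikely at this dose over 24 hours. Any small difference in DMSO is easily matched.

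I therefore expect the mCherry fusion to be about the same at 25 and 100 nM 7c, reduced below vehicle to a similar extent by dTAGv-1. The GFP–DHFR fusion is the one that should respond to 7c, falling further at 100 nM unless its degradation has already plateaued.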